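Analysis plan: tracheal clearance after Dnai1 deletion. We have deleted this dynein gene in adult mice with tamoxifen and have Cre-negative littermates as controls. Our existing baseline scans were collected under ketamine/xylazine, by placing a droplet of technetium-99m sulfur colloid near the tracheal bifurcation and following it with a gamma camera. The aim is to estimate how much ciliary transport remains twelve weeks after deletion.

Ordinarily we would compare anesthetized mice, but breathing alone can sustain roughly four-fifths of normal clearance. That contribution cannot be subtracted, because it grows when cilia fail. We will therefore deposit tracer and image immediately after euthanasia, with bodies horizontal at 37°C. Retained transport will be 100 × mutant slope/control slope, using percent cleared over the first five minutes. Because laboratories report mixed findings, a pilot will check that euthanized controls clear near their live rate and that euthanized mice with known immotile cilia clear almost nothing.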